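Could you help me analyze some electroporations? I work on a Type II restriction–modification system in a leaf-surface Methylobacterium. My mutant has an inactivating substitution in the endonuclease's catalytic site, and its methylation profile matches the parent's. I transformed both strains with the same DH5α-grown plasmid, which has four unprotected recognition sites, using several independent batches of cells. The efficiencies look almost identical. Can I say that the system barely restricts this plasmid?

The usual mutant-to-parent ratio can mislead when the methyltransferase is deleted too, because a methylation-dependent nuclease may become derepressed and replace the missing barrier. Your mutant retains normal methylation, so that concern does not apply. Go ahead with the ordinary comparison. For each batch, subtract the parent's log transformants per microgram from the mutant's. Calculate the mean difference and its confidence interval, then back-transform both to obtain fold restriction. If the interval sits tightly around one, report that the system restricts this plasmid little under your conditions. If it is wide, add batches.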